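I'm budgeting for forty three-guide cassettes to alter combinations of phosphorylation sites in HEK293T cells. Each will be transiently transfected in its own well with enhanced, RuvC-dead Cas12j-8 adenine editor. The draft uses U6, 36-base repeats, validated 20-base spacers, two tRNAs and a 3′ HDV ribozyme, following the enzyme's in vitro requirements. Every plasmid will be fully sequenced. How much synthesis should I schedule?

Repeats can rearrange during cloning, but your sequencing will catch that.

Much of your order, though, rests on assuming that cells share the limitations of a reconstituted reaction. They sometimes don't, being far richer environments, and an untested assumption in a template is paid for in every copy. Your tRNAs alone come to about 5,600 bases, probably wasted.

Although RuvC is needed for processing in vitro, your editor works on three-spacer, repeat-only arrays in HEK293T roughly as well as on single guides. The ribozyme is reportedly dispensable too. This is unexplained and thinly tested, so order in two rounds.

Budget for bare inserts of 175 bases, or 7,000 altogether, plus cloning ends. Make a few first and test each against its single guides and their mixture, at fixed editor and total guide DNA. If they match the mixtures, order the rest bare, keeping a reserve for redesigning any that lag.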